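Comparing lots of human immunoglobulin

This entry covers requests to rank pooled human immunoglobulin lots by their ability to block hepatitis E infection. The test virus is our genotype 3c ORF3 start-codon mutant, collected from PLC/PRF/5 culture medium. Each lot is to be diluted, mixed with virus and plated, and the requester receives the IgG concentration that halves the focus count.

Despite lacking ORF3, this virus leaves PLC/PRF/5 cells inside a membrane that hides its capsid. Neutralizing wild boar and rabbit sera look negative against it, so assume that human IgG is shut out too.

1. Spin the medium at 3,220 × g for 7 minutes to clear debris, and save an untreated aliquot for comparison.
2. Add one volume of 10% (w/v) aqueous sodium deoxycholate to nine volumes of virus, giving 1%, and hold for 2 hours at 37°C. This is the essential step, because it dissolves the membrane and leaves the capsids infectious.
3. Ultrafilter in a 50,000 molecular weight cutoff polyethersulfone unit at 3,320 × g for 10 minutes to retain virus and reduce detergent carryover. The settings in steps 2 and 3 are workable starting conditions.
4. Set the dose by infectious titer, since the mutant is less infectious per RNA copy than wild type.
5. Mix that dose with fourfold dilutions of each lot, plate as usual, and rank the lots by their 50% concentrations against treated virus.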